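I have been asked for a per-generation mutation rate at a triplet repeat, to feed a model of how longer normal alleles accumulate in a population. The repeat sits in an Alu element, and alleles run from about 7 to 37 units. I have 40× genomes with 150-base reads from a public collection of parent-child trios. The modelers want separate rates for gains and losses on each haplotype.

These rates depend on single-unit differences, so any sizing error could pass for a mutation. Can the genomes deliver that precision? Spanning reads per allele are about (C/2) × (R − L − 2F)/R, for depth C, read length R, repeat length L including adjacent homopolymers, and flank F. With L at 115 and F at 10, I expect two reads, before losses to Alu mapping. Standard callers could be wrong in most carriers of longer alleles. That expectation rests on narrow evidence, but I cannot just recheck suspicious trios, because a missed allele can look cleanly homozygous. I need long reads on everyone compared.

1. I will assign SNP haplotypes from the genomes and choose informative families.
2. I will order biorepository DNA for both parents and the child in each.
3. I will amplify from unique flanks by long-range PCR and record gel sizes.
4. I will sequence purified amplicons to about 3,000 spanning nanopore reads per person, a workable depth although the minimum is unknown. Everyone gets the same basecalling model.
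5. I will genotype with TRGT, keeping the repeat boundaries fixed.
6. I will inspect reads, especially where calls conflict with the gel or haplotype. Two short alleles in someone with a long-allele haplotype suggest dropout, though a rare recombinant is possible. PCR can also stutter and favor shorter alleles.
7. I will check a subset by capillary fragment analysis before treating counts as exact. Nanopore counts can be off by a few units at some repeats despite great depth, and I do not know the offset for my setup.

Then I can divide gains and losses by the transmissions scored on each haplotype. Any short-read shortcut must first be compared with validated amplicon counts in a few dozen people enriched for longer alleles, scoring exact agreement for both alleles, missed alleles and signed error by length. Without DNA or long reads, I can offer only approximate lengths.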